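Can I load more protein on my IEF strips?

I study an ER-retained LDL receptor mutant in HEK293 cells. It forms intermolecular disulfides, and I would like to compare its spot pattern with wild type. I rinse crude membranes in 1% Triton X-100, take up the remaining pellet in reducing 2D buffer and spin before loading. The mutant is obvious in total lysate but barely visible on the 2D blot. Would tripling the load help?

Look in the tube from your last spin first. In yeast, Triton can drive disulfide-bonded, membrane-anchored aggregates into bigger particles that withstand 2D buffer. The evidence is slim and may not extend to human cells, but your mutant fits the description. Triton may also extract properly folded receptor into the discarded rinse.

Homogenize fresh cells without detergent, preclear gently and divide the membranes in two. Give one half your usual rinse. Resuspend the other immediately in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Extract both in that mixture for an hour at room temperature, then spin for 45 minutes at 16,000 × g and 20°C.

Boil the residues in 4% SDS plus DTT and blot them beside equal proportions of their supernatants. Calculate soluble/(soluble + residue) for each half. If the untouched half does better, abandon the Triton and focus that extract with 0.5% ampholytes at your normal load. Blot the resulting gel too, since a soluble receptor can still focus poorly.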